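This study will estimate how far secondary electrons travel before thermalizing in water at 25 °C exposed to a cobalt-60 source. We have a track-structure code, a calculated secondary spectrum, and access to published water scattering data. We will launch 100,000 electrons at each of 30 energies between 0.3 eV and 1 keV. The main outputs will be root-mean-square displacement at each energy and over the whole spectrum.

The decisive input is elastic scattering below 100 eV, which we will take from liquid data. Amorphous-ice values, even properly treated as isotropic momentum-transfer cross sections, randomize direction too slowly. They can overstate distances severalfold, particularly below 20 eV, and rescaling cannot correct the whole curve.

1. We will load elastic mean free paths derived from liquid-microjet measurements and ab initio calculations, converting them by σ_el = 1/(nλ_el), with n = 33.4 nm⁻³.
2. Using the matching differential cross sections, we will tabulate and invert the cumulative distribution of (dσ/dΩ)sin θ at every energy. Azimuths will be sampled uniformly.
3. We will verify that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section, about a tenth to a third of σ_el over 1–100 eV.
4. Vibrational losses will come from ice data. Below the tables, the elastic cross section will keep rising toward zero energy, while vibrational cross sections will peak near 1 eV and then decline. Both extrapolations will be varied.
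5. Acceptance will require agreement with both photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV. The latter test will be repeated with our full spectrum, and Gaussian spur widths will be multiplied by √3. Continuous-slowing-down ranges will provide an approximate check above a few hundred eV.
6. If distances at 5–15 eV remain excessive, we will examine transient anion capture before touching the elastic data. We will start from gas-phase dissociative attachment divided by about seven, plus short-range autodetachment, with both ending tracks locally. Results will be reported with and without capture.

The preference for liquid data rests on one framework tuned to these benchmarks, and findings elsewhere are mixed. Anyone running this plan should therefore repeat step 5 with ice inputs to check the ranking. Agreement will not prove the capture mechanism, and trajectories below 0.1–0.2 eV will be flagged as doubtful.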